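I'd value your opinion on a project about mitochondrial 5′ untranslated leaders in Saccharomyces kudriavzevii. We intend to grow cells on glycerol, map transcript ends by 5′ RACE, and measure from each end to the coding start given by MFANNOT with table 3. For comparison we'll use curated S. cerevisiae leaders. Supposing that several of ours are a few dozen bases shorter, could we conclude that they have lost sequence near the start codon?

Your distance has one end fixed by experiment and the other by a prediction, while the comparison set has been curated. If a predictor recognises more kinds of landmark than a curator does, it will often stop at a different place, and that difference in convention gets counted as a difference between samples.

The extra landmark here is AUA. Table 3 correctly reads it as methionine, but MFANNOT then lets genes begin there too, although such initiation hasn't been demonstrated in yeast mitochondria. AT-rich leaders offer many AUAs, and every base wrongly given to the coding region is subtracted from the leader. You could see shortening even if the two species had identical leaders, and the apparently lost sequence would still be there, labelled as protein coding.

Before drawing that conclusion, obtain your coordinates from MFANNOT with `-g 4`. Using the mold mitochondrial table is safe for this purpose because its stop codons are the same. To verify the starts, join the exons, translate them separately with the organism's real code, table 3, and align the products with curated homologs. Each core gene should open with AUG at the conserved methionine. Then measure from your RACE ends to those positions, and interpret only the shortening that persists.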